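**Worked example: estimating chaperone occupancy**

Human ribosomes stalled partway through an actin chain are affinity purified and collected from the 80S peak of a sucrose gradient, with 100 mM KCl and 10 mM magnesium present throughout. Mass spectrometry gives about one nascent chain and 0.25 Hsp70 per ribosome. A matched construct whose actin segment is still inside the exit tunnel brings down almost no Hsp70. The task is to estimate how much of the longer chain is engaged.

Residual Hsp70 can mislead when stringent washing detaches the 40S subunit, because the newly bared face of the 60S may itself attract the chaperone. These particles stayed in moderate salt and sedimented as 80S, so that face remains covered and the standard calculation applies.

Subtract the short construct's occupancy from that of the long construct, then divide by nascent chains per ribosome. Assuming one Hsp70 per bound chain, about a quarter of the recovered chains are engaged. Since chaperones can dissociate during handling, the fraction in cells may be larger.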